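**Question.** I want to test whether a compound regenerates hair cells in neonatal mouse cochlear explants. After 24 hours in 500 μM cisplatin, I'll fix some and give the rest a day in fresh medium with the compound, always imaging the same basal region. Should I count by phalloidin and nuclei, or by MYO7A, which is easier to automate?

**Best answer.** Most people would worry about base-to-apex differences, but your matched region takes care of those.

The trouble is taking a baseline while the cells are under stress. Stress can hide a cell's identifying signal, so the starting count comes out too low. Receptor-binding probes similarly miss some impaired T cells in tumors, probably because their receptors are too few or too weak.

With MYO7A as your identifier, any recovery of staining would look like new cells. And it does recover. Your exposure leaves hair cells intact but almost unstained, probably by inhibiting protein synthesis, and 24 hours without cisplatin restores nearly all the signal unaided.

So use phalloidin and nuclei, counting each bundle or cuticular plate over an intact nucleus at both times. Add a washout group without compound. To have real losses to replace, try about 100 μM cisplatin, and confirm empty positions by structure.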